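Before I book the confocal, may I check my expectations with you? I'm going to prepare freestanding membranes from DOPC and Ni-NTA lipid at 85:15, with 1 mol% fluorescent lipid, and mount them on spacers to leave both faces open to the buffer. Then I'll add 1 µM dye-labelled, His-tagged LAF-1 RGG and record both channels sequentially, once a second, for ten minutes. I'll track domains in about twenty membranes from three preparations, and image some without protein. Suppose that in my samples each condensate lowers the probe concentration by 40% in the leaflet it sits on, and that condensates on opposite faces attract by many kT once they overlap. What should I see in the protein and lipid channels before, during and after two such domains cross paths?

I start from the fact that the confocal cannot resolve the two leaflets, so their signals add. If each supplies half the lipid fluorescence, a 40% loss from one leaves 80% of the surrounding intensity, and a loss from both leaves 60%.

I wonder whether the histidine tag and nickel lipid could cause the exclusion or attraction, since condensates may gather their anchors beneath them. That matters for extending the mechanism to untethered proteins, but the depletion and attraction are given here, so their origin does not change the prediction. To spoil it, the anchors would have to immobilise the domains, which is unlikely in fluid, freestanding DOPC.

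I also ask whether one frame per second is enough. Micron-sized domains should move very roughly a micron between frames, so sequential channels may show slightly offset edges and a quick capture may span few frames. Neither would hide a lasting pair.

Before contact, then, I expect two independently diffusing domains, each with one unit of protein signal above the dilute phase and about 80% lipid signal. During overlap, the shared area should show about two units of protein and 60% lipid, while the unshared parts keep their original levels. Afterwards, an attraction of many kT should pull them into maximal overlap and keep them moving together. Equal domains will give one doubly bright protein spot at 60% lipid, while unequal ones will leave the smaller spot confined within the larger, singly bright, 80% region. Domains on the same face would instead fuse, gaining area with no intensity step.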